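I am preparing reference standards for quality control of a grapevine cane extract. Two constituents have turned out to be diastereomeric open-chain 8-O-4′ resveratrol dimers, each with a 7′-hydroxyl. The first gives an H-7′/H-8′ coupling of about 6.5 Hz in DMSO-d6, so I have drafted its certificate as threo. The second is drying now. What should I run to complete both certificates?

Hold that first certificate, because erythro gives virtually the same coupling in DMSO-d6. ROE data would be no more decisive. Measure carbon spectra of both standards under the same conditions, picking out C-7′ and C-8′ with HSQC and HMBC. Your likely threo standard is whichever has both values higher by around 0.5–1 ppm. As the gap is slight, dissolve some of each in acetone-d6 and see whether that standard also has the larger H-8′ splitting, approximately 7 Hz against 6 Hz. If it does not, mark both configurations as tentative.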